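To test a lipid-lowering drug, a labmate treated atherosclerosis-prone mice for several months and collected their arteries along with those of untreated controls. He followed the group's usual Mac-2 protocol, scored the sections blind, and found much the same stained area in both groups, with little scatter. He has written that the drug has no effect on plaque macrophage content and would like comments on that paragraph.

Mac-2 signal arises from two things together: how many macrophages a plaque holds, and what share of them express galectin-3. That share drops as disease progresses, and lipid lowering can raise it. Half as many macrophages, with twice the share labelled, would look identical.

For now, he should write that Mac-2-positive area was similar and total macrophage content is undetermined. He should then double-stain leftover sections, compare totals using CD68, and state separately what proportion of CD68-positive cells carry galectin-3 in each mouse. Tight scatter cannot substitute for that measurement.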